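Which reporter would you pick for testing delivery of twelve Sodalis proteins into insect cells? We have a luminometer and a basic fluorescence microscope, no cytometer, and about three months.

I'd pick CyaA. It works in unmodified insect cells, which supply the calmodulin, and you can read cAMP with a chemiluminescent immunoassay on your luminometer. That saves making a reporter line when Sodalis already grows slowly.

1. Spend the first three weeks establishing controls: a known substrate if available, CyaA alone, uninfected cells and a secretion mutant. Request that mutant now.
2. Clone all twelve in parallel. Assuming type III secretion, put CyaA at the C-terminus and omit each gene's stop codon. Confirm expression by blot.
3. Pilot MOIs of 10 and 100 at about 25°C, spinning the bacteria onto the cells and sampling at 4, 8 and 24 hours.
4. Screen in triplicate wells on three separate days, normalising cAMP to total protein. Look for a reproducible rise, ideally tenfold, that disappears in the mutant.

Keep the last month for repeats. For any negative, check that its bacterial lysate makes cAMP with calmodulin added.

HiBiT is better if you already have insect cells expressing LgBiT, need live kinetics or suspect that the large tag blocks export. I'd skip beta-lactamase, which needs special filters, and split GFP, which is probably too dim for your microscope.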